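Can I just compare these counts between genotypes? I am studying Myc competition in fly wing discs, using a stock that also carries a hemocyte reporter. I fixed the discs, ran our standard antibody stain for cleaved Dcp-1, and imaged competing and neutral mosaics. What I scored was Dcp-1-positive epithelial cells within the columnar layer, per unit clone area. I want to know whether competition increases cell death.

Washes can select among cells perched on a disc's surface, because those cells can detach. For surface hemocytes, no washing leaves noisy background, three or four gentle 10-minute washes can uncover recruitment, and rough handling removes it. Labs disagree on this, so run a wash series should you ever count those.

You scored cells fixed inside the epithelium, however, so that selection does not arise. Go ahead and compare dying cells per clone area as usual, with identical staining, blinded scoring and larvae as your replicates.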